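# Extracting Corynebacterium glutamicum DNA for long-read sequencing

When you need *Corynebacterium glutamicum* genomic DNA for PacBio sequencing, the natural choices are physical or detergent lysis. Zymolyase looks like the wrong reagent, because it is sold to digest yeast β-1,3-glucan, which this bacterium lacks. Yet Zymolyase in a warm, mixed-detergent buffer with DTT gives DNA good enough to assemble the genome into a single scaffold. The recipe uses no lysozyme, proteinase K or beads.

Fragment sizes and the performance of other methods are less certain. As a rough guide, expect about 20 kb from this recipe, whereas physical lysis can shear DNA to below 10 kb, and other detergent-based methods can fail to release it even after long incubation.

Commercial Zymolyase contains protease as well as glucanase, and that protease may help the detergents breach the cell envelope. This explanation isn't established, and the buffer and heat may do the work with little help from the enzyme. The complete recipe works either way.

Pellet a saturated 25 ml overnight LB culture. Resuspend it in 2 ml of buffer containing 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T. Don't assume that a purified glucanase can substitute.

Incubate at 50°C for 30 minutes, then at 37°C for 3 hours with occasional mixing, and look for a noticeably viscous lysate. Extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol.

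The method works for isolate BRC-JBEI 1.1.2 grown to saturation in LB. Pilot it before relying on it for other strains, including ATCC 13032, or for related species, other growth conditions, nanopore sequencing or much longer DNA. Don't count on reads as long as the extracted fragments, as PacBio subreads can average only a few kilobases after library preparation and sequencing. Bead beating remains suitable for RNA extraction, and boiled colonies work for PCR.

To learn whether the enzyme helps with your strain, split one culture and run the protocol with active, boiled and no Zymolyase. Compare yield by fluorometry and fragment size on a low-percentage gel, and drop the enzyme only if the controls do just as well.

When you need long-read DNA from *C. glutamicum*, don't rule out this recipe because the cells lack yeast glucan. The complete buffer, Zymolyase included, is an option that works.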